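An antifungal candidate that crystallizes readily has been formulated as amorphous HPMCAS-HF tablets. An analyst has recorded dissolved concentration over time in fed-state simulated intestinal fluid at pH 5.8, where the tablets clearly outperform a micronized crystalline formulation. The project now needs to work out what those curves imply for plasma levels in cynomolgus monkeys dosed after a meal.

Each curve records a race between drug leaving the wet matrix and drug crystallizing inside it. Crystals can sustain only their solubility, Cs, so the amorphous advantage at concentration C is S = C/Cs.

Release depends on the polymer ionizing and dissolving, which falls steeply with pH. Release can therefore win at 5.8 and lose at 5.0–5.5. Fed monkey intestines reportedly span about pH 5–6, so one curve cannot represent them.

It follows that both formulations need separate runs in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0. Measure Cs in each, load at least about twice that, and stir at 75 rpm for five hours.

Low S could mean either trapped or crystallized drug, so examine the residue by diffraction. Higher pH downstream may not rescue crystallized drug.

Thus S near or below 1 at the acidic end, with crystals and a pH-insensitive control, warns of lower, much later fed exposure. This mechanism has little direct confirmation in animals, so check it with a 48-hour fed/fasted crossover.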